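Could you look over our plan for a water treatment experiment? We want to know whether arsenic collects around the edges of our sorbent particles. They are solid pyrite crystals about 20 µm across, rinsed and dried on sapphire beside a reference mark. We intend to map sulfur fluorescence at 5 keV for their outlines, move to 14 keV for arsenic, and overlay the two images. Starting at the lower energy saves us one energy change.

Keep your planned order, and align the two maps on the reference mark. Sequence matters with fixed, dried cells, which can shrink under a 5 keV beam and so should have their label mapped first. Even that finding varies between labs and needs checking with before-and-after photographs.

Your particles are dense mineral crystals, with no cellular material to contract. Collect sulfur, collect arsenic, correct for drift, and read the overlay normally. A routine look at the crystals afterwards will confirm that they have kept their shape and position.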